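Anyone imaging a fluorescent tumour marker would assume that the background falls towards the red, as tissue fluorescence does. But leaked lamp light can make it rise. Forbid that in your fit, and weak marker signals are probably understated.

Chemists timing an electron's hops between two sites often borrow a spectral line width from the single-site molecule. Hopping narrows that width, so the fitted rate probably comes out too fast. Each error migrates from something fixed to something adjustable.

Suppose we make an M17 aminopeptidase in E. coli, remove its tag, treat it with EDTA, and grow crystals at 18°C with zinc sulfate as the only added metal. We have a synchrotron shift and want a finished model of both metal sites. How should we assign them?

Typing "zinc" would fix something unmeasured, leaving the rest of the model to compensate. The element is our borrowed width, and occupancy our hopping rate. A lighter metal would look like a partly vacant zinc site, so refinement won't protest.

And this enzyme can hold host manganese at both sites despite that treatment, though nobody knows how often. Manganese even gives a strong anomalous peak near 1 Å. So, before final refinement, look for fluorescence at 5.90 keV for manganese and 8.64 keV for zinc. Then straddle the zinc edge, measuring one crystal at 0.98 and 1.305 Å. At the longer wavelength, zinc's peak should drop to a fifth, while manganese's should grow about 1.6-fold.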